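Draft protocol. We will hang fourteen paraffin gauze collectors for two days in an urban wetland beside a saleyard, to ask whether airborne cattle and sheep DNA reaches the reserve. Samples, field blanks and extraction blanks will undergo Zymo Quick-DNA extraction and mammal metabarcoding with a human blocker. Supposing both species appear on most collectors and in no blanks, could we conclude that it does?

Comments. Livestock DNA in reagents is the familiar worry, but clean blanks would answer it. The draft also sends a sticky coating into extraction, and materials that assist capture can reduce what is eventually detected. Paraffin probably has such an effect. For broad inventories, it yields around half the taxa of dry cotton paired specifically with DNeasy Blood & Tissue.

That shortfall misleads when a conclusion depends on a full list or on sporadic wildlife traces. Your targets are domestic animals, which weaker workflows can detect just as well, and your claim would rest on positive detections. Missing other taxa could not undo them. The conclusion would stand, so proceed as drafted.

1. Expose the paraffin gauze for two days.
2. Extract and amplify samples and blanks as planned.
3. Report how many collectors detect each species, as evidence that its DNA reaches the reserve.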